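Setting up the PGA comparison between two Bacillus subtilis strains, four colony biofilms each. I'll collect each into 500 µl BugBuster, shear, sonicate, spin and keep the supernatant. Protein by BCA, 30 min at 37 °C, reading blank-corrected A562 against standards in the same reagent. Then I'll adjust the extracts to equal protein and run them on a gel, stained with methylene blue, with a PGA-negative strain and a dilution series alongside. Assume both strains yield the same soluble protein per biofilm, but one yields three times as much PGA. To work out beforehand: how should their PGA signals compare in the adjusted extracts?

The comparison depends on whether PGA changes the apparent protein concentration, since you would then dilute the richer extract by the wrong amount. BCA colour comes from copper reduction by cysteine, tyrosine, tryptophan and the ordinary peptide backbone. PGA has none of those side chains, and its gamma linkages space the amides too widely to form the usual biuret complex efficiently. Its contribution should be small, particularly at 37 °C. To shrink a threefold difference to twofold, the richer extract would have to read 50% higher, which is implausible from such a weak reactant.

PGA's carboxylates could also bind copper and suppress colour. However, they are weak ligands compared with a chelator such as EDTA, and the sample is diluted into excess copper reagent containing tartrate and BCA. Appreciable suppression is unlikely.

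With equal soluble protein per biofilm, both extracts should need essentially the same adjustment, so the higher producer should show about three times the PGA signal. Integrate the whole smear, subtract the corresponding region of the PGA-negative lane, and use your dilution series to stay within the linear staining range. The normalisation is sound as planned.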